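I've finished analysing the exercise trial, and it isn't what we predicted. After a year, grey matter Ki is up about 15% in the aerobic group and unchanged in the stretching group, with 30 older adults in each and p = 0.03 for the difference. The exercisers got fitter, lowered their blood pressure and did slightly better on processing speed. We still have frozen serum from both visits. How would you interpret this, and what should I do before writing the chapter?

I'd treat this as a tentative rise in tracer transfer, which need not mean barrier damage. Ki reflects vessel surface area as well as permeability, so exercise could raise it by expanding the capillary bed. Chance also remains plausible.

First, check whether plasma volume rose too. Then model follow-up Ki adjusted for baseline, with and without plasma volume change, checking outliers, motion, scanner changes, input functions and each visit's haematocrit. Plasma volume is an uncertain guide to surface, since wider vessels hold more per unit surface. An effect that vanishes on adjustment therefore fits the vascular explanation without excluding leakier vessels.

Assay serum S100B, GFAP and neurofilament light, blinded, with each person's samples on one plate. Stable values would argue against injury without proving an intact barrier, while increases tracking Ki would make harmful leakage more credible.

In the chapter, report the result as contrary to prediction, give both models' estimates with confidence intervals, and label the new analyses exploratory.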